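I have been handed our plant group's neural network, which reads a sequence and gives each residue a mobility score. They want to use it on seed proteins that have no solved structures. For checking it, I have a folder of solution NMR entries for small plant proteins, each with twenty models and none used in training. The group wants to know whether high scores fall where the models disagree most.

My first thought is to correlate score with RMSD. But loops usually vary most, so a network that merely finds loops would look good, even with disorder controlled for. I need to know whether it does more.

I will run PSIPRED and write 1 for helix, 2 for strand and 3 for coil. That is the rival to beat. Reading these states from the coordinates would give it information the network lacks.

My target will be each residue's RMSD, averaged over all the separately superposed ten-residue windows containing it. Within each protein, I will calculate both Spearman correlations against that target, averaging tied ranks, and subtract the rival's from the network's. The verdict rests on a positive median difference supported by a Wilcoxon signed-rank test.

For perspective, I will score CABSflex runs started from one model per entry. I expect only about 0.7 even with the structure supplied, though that figure has limited support and my runs will check it. If any seed protein scores strongly negative, I will look for disulfides or a bound cofactor.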